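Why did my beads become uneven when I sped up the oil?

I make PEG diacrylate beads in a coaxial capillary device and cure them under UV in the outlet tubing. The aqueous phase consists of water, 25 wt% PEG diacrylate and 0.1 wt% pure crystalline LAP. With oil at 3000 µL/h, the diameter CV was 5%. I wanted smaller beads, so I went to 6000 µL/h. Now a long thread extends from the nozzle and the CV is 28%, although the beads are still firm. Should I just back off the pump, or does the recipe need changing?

Turn the oil flow back down until drops pinch off steadily at the nozzle. The long thread is a jet. The outer capillary number is μU/γ, where μ is oil viscosity, U is oil velocity and γ is interfacial tension, so doubling the flow doubled it and took you out of dripping.

The recipe would be a suspect if your initiator came formulated with surfactant. Water-dispersible TPO powder can be 95% Brij 58, and just 0.1 wt% can lower γ enough to cause jetting at ordinary flows. With that powder, you would look for the lowest loading that gels. Your crystalline LAP brings no surfactant with it, so leave its concentration alone.

Return to 3000 µL/h, let the flow settle, and raise it in small steps while watching the tip. At each setting, measure about 100 beads in oil and divide the standard deviation of their diameters by the mean. Keep a setting comfortably short of jetting, with a CV below 10% and firm beads. If those are still too large, fit a narrower nozzle.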